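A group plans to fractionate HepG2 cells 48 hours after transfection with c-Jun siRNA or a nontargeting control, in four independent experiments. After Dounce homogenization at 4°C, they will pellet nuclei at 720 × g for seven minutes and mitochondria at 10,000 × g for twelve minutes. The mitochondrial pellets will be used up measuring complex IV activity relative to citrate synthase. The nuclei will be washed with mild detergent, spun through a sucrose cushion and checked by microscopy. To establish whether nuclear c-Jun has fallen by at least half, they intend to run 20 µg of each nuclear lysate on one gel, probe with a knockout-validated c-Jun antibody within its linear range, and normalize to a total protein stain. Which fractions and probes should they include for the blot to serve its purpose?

The claim at stake is a ratio between two nuclear samples, so the blot must measure c-Jun per unit of nuclear protein comparably in both. An unrelated protein running at the same position could hide a decrease, but knockout validation makes that unlikely. Saturation could compress the difference, but detection is within the linear range. Running everything on one gel and staining for total protein accounts for uneven loading and transfer.

Contamination deserves more thought. If knockdown nuclei carried extra cytoplasmic protein, 20 µg would contain less nuclear material, and the band would weaken without any real loss. To produce a halving this way, however, about half of the knockdown sample would have to be contaminant while the control stayed clean. That is implausible across four experiments with a detergent wash, a sucrose cushion and microscopy. Any c-Jun carried over from other compartments should also contribute little, since the protein is predominantly nuclear.

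Could c-Jun leak out during washing? Some may, but both groups receive the same handling, and an equal proportional loss cancels in the ratio. A misleading result would require knockdown nuclei to be much leakier than controls. Nothing here suggests that, and gross damage would show under the microscope.

Additional fractions would answer other questions. Cytosolic or whole-cell lanes could help distinguish depletion from relocation, yet either would count as a fall in nuclear c-Jun. Mitochondrial lanes and organelle markers would matter for a claim that c-Jun resides in mitochondria. No such claim is proposed, and those lanes would consume material needed for the enzyme assays.

The design can be accepted with good confidence, although an estimate close to 50% may be too uncertain to settle whether the target was met. The group should run the eight nuclear lysates, probe for c-Jun, normalize to total protein, and report the four paired ratios with a confidence interval. No further fractions or probes are needed.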